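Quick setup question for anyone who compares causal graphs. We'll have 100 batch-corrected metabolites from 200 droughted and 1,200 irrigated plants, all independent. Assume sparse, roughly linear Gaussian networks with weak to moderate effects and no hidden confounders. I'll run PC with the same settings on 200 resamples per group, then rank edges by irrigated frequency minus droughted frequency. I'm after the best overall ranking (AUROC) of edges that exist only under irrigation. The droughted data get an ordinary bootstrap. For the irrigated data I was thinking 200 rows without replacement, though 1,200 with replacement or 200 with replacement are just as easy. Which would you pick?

An edge's resampling frequency records how often PC retains it at a particular sample size. The difference in frequencies is meant to indicate existence under irrigation alone. That requires real irrigated edges to be detected, absent edges to score low, and shared edges to cancel. Drawing 200 irrigated rows serves the last requirement, on the assumption that cancellation is what limits AUROC.

The counts suggest otherwise. AUROC is the probability that a true irrigation-only edge outranks a randomly chosen negative. One hundred metabolites give 4,950 pairs, and in sparse networks nearly all negatives are absent from both graphs. If, for illustration, 100 edges are shared, they make up about two percent of negatives. Even if every one outranked every true positive, they would cost about 0.02 of AUROC. Failing to separate weak true edges from thousands of empty pairs can cost considerably more.

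That separation depends on power. A partial correlation of 0.1 gives an expected Fisher statistic near 1.4 with 200 rows and 3.5 with 1,200. At usual thresholds, the smaller sample mostly loses this edge, especially since PC deletes it after any one nonsignificant test. Averaging over subsamples recovers some information, but leaves a small frequency that subtracting a noisy droughted frequency can erase. Drawing 200 with replacement has essentially the same weakness.

Using all 1,200 rows does carry a risk: weak shared edges will be found more often under irrigation, and some will rank high. This would matter greatly for the purity of a short candidate list, but sparsity bounds its effect on the stated metric. A full bootstrap also lets chance correlations recur as spurious edges, although most empty pairs should remain well below the real ones. Dependence, batch effects and hidden confounding are addressed by the stated conditions.

With weak to moderate effects, the gain in detection is likely to outweigh the poorer cancellation. Use 1,200 rows with replacement for the irrigated group.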